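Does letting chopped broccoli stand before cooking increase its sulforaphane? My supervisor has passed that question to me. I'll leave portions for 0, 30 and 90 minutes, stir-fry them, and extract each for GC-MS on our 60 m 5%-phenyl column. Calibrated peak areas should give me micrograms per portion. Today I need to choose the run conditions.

I mustn't cook the analyte again in the column. On a regular ramp, oven heat changes sulforaphane into 3-butenyl isothiocyanate, draining the peak into a broad, earlier hump despite a cool inlet and transfer line. Standards on one instrument behave this way. Our own loss could differ, possibly with the state of the column. I'll use a 225 °C inlet split 20:1, heat from 70 °C at 10 °C/min, and stop at 150 °C for 60 minutes. The oven goes no higher until all the sulforaphane is through.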